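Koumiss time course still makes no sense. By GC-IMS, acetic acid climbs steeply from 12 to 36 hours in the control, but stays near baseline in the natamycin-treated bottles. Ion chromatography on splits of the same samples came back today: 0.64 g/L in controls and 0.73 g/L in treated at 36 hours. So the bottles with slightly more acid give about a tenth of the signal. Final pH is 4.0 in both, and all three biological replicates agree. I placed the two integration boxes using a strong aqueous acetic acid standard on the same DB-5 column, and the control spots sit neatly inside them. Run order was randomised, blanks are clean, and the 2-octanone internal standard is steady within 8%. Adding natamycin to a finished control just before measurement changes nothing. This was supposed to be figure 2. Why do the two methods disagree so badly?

Your boxes are probably measuring ethyl acetate, which responds much more strongly than acetic acid. Natamycin suppresses the yeasts that make it, while bacteria keep producing acid, which GC-IMS can miss even at your levels. Ethyl acetate and diacetyl overlap the acid on some setups with your column type but not others, so check yours. Trace ester in your strong standard could also have misplaced the boxes.

1. Run about 1 mg/L ethyl acetate and see whether its monomer and dimer fill both boxes. Run 0.1 mg/L diacetyl and your acid standard separately for comparison.
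2. Adjust a control and your acid standard to pH 7 to 8, then measure promptly. Ester spots will persist, while acid spots should disappear.
3. Spike a treated sample with 1 g/L acetic acid at matched pH. Little change would support misassignment.

Use ion chromatography for the acid in figure 2. If the ester is confirmed, relabel the GC-IMS curve as a second panel showing that natamycin suppresses ester formation while acid production continues.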